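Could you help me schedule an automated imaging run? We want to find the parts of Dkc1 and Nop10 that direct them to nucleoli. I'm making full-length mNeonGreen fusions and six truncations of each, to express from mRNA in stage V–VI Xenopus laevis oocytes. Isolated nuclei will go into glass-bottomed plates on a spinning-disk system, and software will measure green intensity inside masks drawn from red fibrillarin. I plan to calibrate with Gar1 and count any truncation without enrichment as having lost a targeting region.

In full-grown oocytes, even full-length tagged Dkc1 and Nop10 can be expected to reach the nucleus without detectably accumulating in nucleoli. This is known from working with them, though nobody has established why. Their partner Gar1 does accumulate, so your calibration would look excellent while the software could flag every truncation as defective. You first need a system in which each full-length fusion gives a signal that a truncation could lose.

1. Move the Dkc1 series to embryos, where you can expect accumulation. Following general practice, start with 100–500 pg of mRNA at the one- or two-cell stage, include the fibrillarin marker, and image after gastrulation. Adjust your masks for the smaller nucleoli.

2. Hold back the Nop10 truncations, as its behavior in embryos has yet to be determined. Make one batch of full-length Nop10 mRNA and inject it, with the marker, into both embryos and oocytes. Treat the embryos as above, and regard them as the first option to try.

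3. For the oocyte half of that comparison, inject 10 nL at 100 ng/μL and wait 24–72 hours. Isolate nuclei in oocyte Ringer's solution (OR2) and image them before and after a 20-minute soak in OR2. Soaking releases soluble protein and so lowers the background, but don't count on it to produce enrichment.

4. Choose the Nop10 system from those images. If oocyte nucleoli are enriched, use oocytes. If only embryo nucleoli are, use embryos. If neither is, blot to see whether the fusion is intact, then try a smaller tag or put it at the other end, and repeat the comparison.

5. Include the matching full-length fusion in every mapping run, and score each truncation against it instead of against Gar1.

Book the first microscope session for the Dkc1 embryos and the full-length Nop10 comparison, and schedule the Nop10 truncations once their parent construct accumulates.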